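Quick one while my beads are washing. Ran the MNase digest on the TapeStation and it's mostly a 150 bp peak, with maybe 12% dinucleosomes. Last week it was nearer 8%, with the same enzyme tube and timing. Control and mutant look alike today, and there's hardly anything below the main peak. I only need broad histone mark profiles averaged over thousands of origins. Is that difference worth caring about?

No, carry on. Both 8% and 12% dinucleosomes are good, mostly mononucleosomal digests, and a small difference in cell number or in where the TapeStation regions were drawn can move the figure that much. It won't matter for broad profiles averaged over thousands of origins.

Your control and mutant match, which is the important comparison, and having so little below 150 bp means you haven't overdigested. I wouldn't digest further or change the enzyme amount next time.

- Use the same bead ratios for all samples, so they retain a similar share of dinucleosomes.
- If you sequence paired-end, apply the same fragment length filter to both weeks' libraries.
- Keep digesting control and mutant side by side, and save the traces for comparison.

I'd only retitrate if the dinucleosome share keeps climbing over successive preps or a clear ladder of trinucleosomes and above appears. In that case, check your cell counts first, then try a fresh MNase aliquot.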